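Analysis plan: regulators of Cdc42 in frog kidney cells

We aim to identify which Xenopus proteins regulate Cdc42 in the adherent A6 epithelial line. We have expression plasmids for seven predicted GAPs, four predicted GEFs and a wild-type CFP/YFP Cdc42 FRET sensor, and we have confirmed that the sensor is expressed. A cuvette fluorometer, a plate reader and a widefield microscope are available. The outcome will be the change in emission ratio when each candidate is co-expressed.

Cell preparation will be settled first, because it can determine whether an effect is detectable. Harvesting everything for the cuvette would be convenient, but trypsinization can move a sensor from nearly fully active to baseline, concealing GAP activity. Treating all samples alike does not recover the lost range, and chilling cannot be assumed to protect it. This behavior is known for overexpressed TC10 in HEK293T cells and may not apply to our system.

1. We will compare attached and trypsinized cells expressing wild-type, constitutively active or inactive sensor. Within each preparation, the wild-type position will be (R − R_inactive)/(R_active − R_inactive), with R defined in step 5.

2. GAPs will be tested in attached cells, provided that position is high. GEFs will be tested in deliberately trypsinized cells if their position is low. Should this sensor behave differently, we will use whichever preparation leaves room for the expected change.

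3. Every GAP plate will have a coated, clear bottom and carry sensor alone, both mutants, a known Cdc42 GAP, an unrelated GAP and sensor-free cells.

4. Around 48 hours after transfection, monolayers will be gently rinsed, fixed in 3.7% formaldehyde for 15 minutes and washed with PBS. Live attached controls will show whether fixation preserves the range.

5. We will read several positions per well from below, under PBS, exciting at 433 nm and collecting from 450 to 600 nm. R is blank-subtracted emission at 527 nm divided by that at 475 nm. Excessive plate background will prompt a switch to widefield ratio imaging.

6. Negative GAP results will be declared uninformative whenever sensor alone scores near zero or the known GAP fails.

7. Candidates will be compared with sensor alone over at least three independent transfections, as full-length proteins and catalytic domains where possible. Reproducible decreases will identify GAP hits, and increases will identify GEF hits. Neither will be reported as proof of direct action.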